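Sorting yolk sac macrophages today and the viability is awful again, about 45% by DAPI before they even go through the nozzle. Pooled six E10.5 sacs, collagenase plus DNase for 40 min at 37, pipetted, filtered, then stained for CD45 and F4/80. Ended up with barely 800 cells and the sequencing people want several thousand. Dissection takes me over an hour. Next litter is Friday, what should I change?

Shorten the digestion first, since 40 minutes is harsh for E10.5 yolk sac. Try 15 to 20 minutes at 37°C in about 1 mg/ml collagenase D with 100 µg/ml DNase I, in HBSS with calcium and magnesium. Pipette gently with a P1000 halfway through and at the end, then stop with cold PBS containing 2% FBS and 2 mM EDTA.

The long dissection is the next suspect. Keep waiting embryos and finished sacs in buffer with 2% FBS on ice, take out only a few at a time, and recruit a second dissector if you can.

To recover more cells, pool the whole litter if genotypes allow, use BSA-coated low-bind tubes, rinse the filter, and spin at 300 to 400 g for 5 minutes. Fc block, stain for 20 minutes on ice, and wash once. Sort with a 100 µm nozzle into a small volume of serum-containing buffer, or directly into lysis buffer for bulk RNA. Adding CD11b or CX3CR1 helps identify immature macrophages that are still F4/80-low.

On Friday, check viability straight after digestion and again after staining, aiming above 80%. Early death points to dissection or digestion, and a later drop to handling. Ask the facility now about a fallback, because 800 good cells can be enough for Smart-seq2 or low-input bulk sequencing, whereas 10x may need pooled litters.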